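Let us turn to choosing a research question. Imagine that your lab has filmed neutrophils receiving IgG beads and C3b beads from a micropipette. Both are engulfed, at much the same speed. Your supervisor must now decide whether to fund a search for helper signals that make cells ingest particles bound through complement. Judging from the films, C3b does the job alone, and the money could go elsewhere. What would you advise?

Before cancelling anything, find out whether C3b suffices without the pipette. Delivered beads can go in readily while many C3b beads bound in suspension remain outside.

Shake cells with fluorescent beads, matching opsonin densities and staying below maximal uptake. Chill them and quench external beads in half the sample. Divide the quenched by the unquenched background-subtracted mean for all neutrophils, and call this S. The same ratio for free beads is r. Your internalized fraction is (S − r)/(1 − r). If C3b trails IgG, helper signals remain worth seeking. Your films describe only the mechanics.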